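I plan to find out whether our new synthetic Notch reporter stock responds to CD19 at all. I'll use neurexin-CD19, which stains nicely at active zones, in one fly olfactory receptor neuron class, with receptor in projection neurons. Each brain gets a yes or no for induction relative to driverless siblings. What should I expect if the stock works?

**Best answer**

Expect more reporter than in the siblings.

Your choice of ligand recalls a familiar trap, trusting a good appearance to guarantee a more exacting function. A designed protein can be well folded and heat-stable, for example, yet bind poorly. Similarly, nicely localised neurexin-CD19 can label non-partners in other glomeruli, probably at nonsynaptic contacts. Results vary between labs, so people mapping connections should check against known non-partners.

But that error needs a conclusion about who synapses with whom, and you are asking only whether CD19 induces the reporter. A non-partner responding to CD19 demonstrates that just as well as a partner. Run the cross as planned, image both groups with identical settings, and count induction above the siblings as a yes, whichever glomerulus shows it.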